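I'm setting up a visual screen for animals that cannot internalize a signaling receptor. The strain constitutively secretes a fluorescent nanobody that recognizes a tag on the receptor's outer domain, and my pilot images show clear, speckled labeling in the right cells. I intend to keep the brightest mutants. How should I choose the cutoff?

Keep dim mutants with few speckles too, and set no cutoff until you know what the speckles are. Constantly available nanobody rides inward with the receptor, and enough can survive there to supply most of the light. Uptake mutants would then darken, and you would discard them.

In the parent strain, compare summed speckle fluorescence with diffuse fluorescence, and check the speckles against endosome markers and AP-2, which marks surface pits. If endosomes dominate, select for dimming, then verify receptor expression, delivery and nanobody secretion. If membrane dominates, selecting bright animals is reasonable.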